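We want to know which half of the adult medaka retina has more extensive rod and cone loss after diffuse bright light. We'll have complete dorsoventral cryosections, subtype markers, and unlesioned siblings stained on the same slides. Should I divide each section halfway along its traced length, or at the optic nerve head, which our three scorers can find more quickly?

Staining variation is the usual concern, but your same-slide controls cover that. The real choice is between a measured centre and a conspicuous structure standing in for it. A stand-in that is off centre hands a strip of one half to the other, along with any damage in it, however well the scorers agree.

In zebrafish, the nerve is ventral enough that a mostly ventral band of light-damaged rods gets scored as dorsal. I can't say that medaka share either the offset or the band, but if they do, the quicker method could reverse your answer.

Take the first option. Trace the full arc, margin to margin, and bisect it. Mark lesion borders separately for each subtype, using a fixed cutoff for rods, such as at least 50% loss of rhodopsin signal against matching control positions. Report how far each lesion extends on either side of the midpoint as a percentage of the half-arc. On your first sections, plot borders, midpoint and nerve on one axis. Any damage between the last two is what the shortcut would have misassigned.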